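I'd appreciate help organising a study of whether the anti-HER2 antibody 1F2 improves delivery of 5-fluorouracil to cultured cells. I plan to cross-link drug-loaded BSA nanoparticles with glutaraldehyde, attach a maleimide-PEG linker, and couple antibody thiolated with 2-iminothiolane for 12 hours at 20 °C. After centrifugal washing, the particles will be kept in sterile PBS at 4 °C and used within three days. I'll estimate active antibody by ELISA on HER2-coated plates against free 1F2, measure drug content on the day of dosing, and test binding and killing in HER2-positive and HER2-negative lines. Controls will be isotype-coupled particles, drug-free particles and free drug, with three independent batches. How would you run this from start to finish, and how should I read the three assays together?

Fluorouracil is small and water-soluble, so some will leak during the 12-hour coupling, washes and storage. That would mislead you if you dosed by initial loading, but your same-day measurement covers it, provided you assay and dose freshly pelleted, resuspended particles.

Split each batch before coupling so that the 1F2 and isotype particles share a history. Couple, cap leftover maleimide, wash, and check size and aggregation. Run the ELISA, treating it as a relative measure because particles bind multivalently. Measure binding at 4 °C in both lines. For killing, apply a range of matched drug doses for a few hours, wash, and read viability about 72 hours later. Match drug-free particles by mass and use batches as replicates.

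The ELISA shows that coupled antibody still recognises HER2, cell binding shows selectivity, and killing shows useful delivery. Targeting is supported if 1F2 particles outperform isotype particles only in HER2-positive cells, beyond any effect of drug-free 1F2 particles. Selective binding without extra killing suggests limited uptake or release.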